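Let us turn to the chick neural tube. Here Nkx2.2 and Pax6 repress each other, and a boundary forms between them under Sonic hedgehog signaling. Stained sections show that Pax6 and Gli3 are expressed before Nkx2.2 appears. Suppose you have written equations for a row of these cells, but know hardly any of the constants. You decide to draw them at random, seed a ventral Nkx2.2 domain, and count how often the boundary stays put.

Start the early regulators at their own steady state, recalculated for every draw. Take the Pax6 and Gli equations, turn Nkx2.2 and hedgehog off, set the derivatives to zero, and call a root finder. Put the answer in every cell outside your seeded domain.

Why not use zeros? Because while the repressors build up, Nkx2.2 can switch on next door and stay on, and you reject parameters that could have held the boundary. The loss can be severalfold, but it is uncertain for this circuit, so run both starts and compare.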